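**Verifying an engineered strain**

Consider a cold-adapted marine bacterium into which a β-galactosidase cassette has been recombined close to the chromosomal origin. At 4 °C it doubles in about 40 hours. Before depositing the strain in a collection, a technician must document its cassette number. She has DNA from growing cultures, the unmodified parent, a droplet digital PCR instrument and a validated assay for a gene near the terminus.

The validated assay is a poor denominator for this cassette. Replication copies origin-proximal DNA first, inflating the ratio by up to 2^(C/τ), where C is replication time and τ is doubling time. Because both can be long, even a very slow culture may show half as much cassette again as terminus DNA. Fork speeds taken from other bacteria cannot exclude this.

The proper reference is a single-copy sequence within about 10 kb of the cassette, lying beyond the homology arms and missing from the vector. The two targets are assayed in duplex, each is quantified as λ = −ln(fraction of negative droplets), and copy number is λ_cassette/λ_neighbor.

Replicate parent cultures, harvested at the same stage, supply two controls. The native insertion site divided by the neighbor defines the single-copy range. The neighbor divided by the terminus gene reveals the positional bias, which should be similar in the engineered strain. These controls are essential because typical values are poorly established across species.

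A cassette reproducibly above the range calls for tests for backbone and additional insertions. Whole-locus PCR or sequencing completes the verification.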